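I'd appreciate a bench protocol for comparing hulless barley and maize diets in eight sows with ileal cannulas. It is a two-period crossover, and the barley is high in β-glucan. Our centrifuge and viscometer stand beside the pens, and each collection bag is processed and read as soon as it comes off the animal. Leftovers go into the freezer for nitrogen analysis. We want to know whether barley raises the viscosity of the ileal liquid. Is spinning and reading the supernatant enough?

Yes, it is. Extra treatment becomes necessary when digesta containing β-glucan are frozen before measurement, since that can mask nearly all the thickening. In that case, you would read every sample, including controls, with and without heating at 80°C for 10 minutes. Your readings are taken straight after collection, and only the nitrogen samples see the freezer. Measure the supernatant unheated, which gives the closest estimate of conditions in the sow.

1. Collect at the same times after feeding in both periods, once the sows have adapted to their diets. Change bags frequently so that digesta do not stand for long.
2. Check the viscometer against a standard each morning and set the cup to body temperature, about 39°C. Use a practice collection from each diet to choose a cone that covers both.
3. Mix each bag and centrifuge a portion at 12,000 × g for 10 minutes. Draw off the liquid without disturbing the pellet.
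4. Let the liquid reach the cup temperature and read it in duplicate at one fixed shear rate, such as 129 s⁻¹. Keep the interval from collection to reading consistent, because microbial enzymes can continue to degrade the polymer.
5. Average the readings to give one value per sow per period, and calculate barley minus maize for each sow.
6. Analyze log viscosity with diet and period as fixed effects and sow as a random effect. Back-transform the diet estimate to obtain a barley-to-maize ratio with its confidence interval.
7. Report the temperature, shear rate, centrifugation conditions and handling time with the result.

You can interpret the difference as measured, whether it proves large or small. Describe it as supernatant viscosity, since any thickening from insoluble particles is left behind in the pellet.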